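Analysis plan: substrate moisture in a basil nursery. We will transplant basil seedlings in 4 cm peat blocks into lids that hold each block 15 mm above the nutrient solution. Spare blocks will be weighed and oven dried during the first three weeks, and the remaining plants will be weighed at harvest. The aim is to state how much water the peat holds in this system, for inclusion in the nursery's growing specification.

The usual analysis would average all blocks, expecting peat held clear of the liquid to be uniformly dry. That average could conceal very different blocks. With chrysanthemum 'Euro' in 5 cm compressed peat cubes, 1–2 cm above stirred solution at 75–95% relative humidity, roughly a fifth hold under 30% water by volume just after transplanting. Another fifth or so exceed 70%, with roots clinging together across the gap and probably acting as wicks. Those proportions may not carry over to basil, but they are a reason to check, as follows.

1. We will record the gap, block height, block volume and transplanting date.

2. Before moving any block, we will examine its roots where they hang. Lifting can draw separate wet roots into a bundle and so change the classification.

3. Each block will be assigned to one of three classes: no roots in the solution, separate roots in the solution, or a continuous wet bundle of three or more roots. Blocks with separate roots will not be presumed dry.

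4. We will sample spares from every class present soon after transplanting and again after establishment. Roots need time to cross the gap, so some classes may be empty at first.

5. Each sample will be weighed, oven dried to constant weight and reweighed. Percent water by volume is 100 × grams lost / block volume in cubic centimetres.

6. At harvest we will compare plant weights between classes, since a good average yield can conceal an uneven crop. Any difference will be described as an association.

Moisture comparisons between classes will be made within a sampling date, so that age is not confused with root connection. The specification will give the frequency and water content of each class, alongside the days since transplanting.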